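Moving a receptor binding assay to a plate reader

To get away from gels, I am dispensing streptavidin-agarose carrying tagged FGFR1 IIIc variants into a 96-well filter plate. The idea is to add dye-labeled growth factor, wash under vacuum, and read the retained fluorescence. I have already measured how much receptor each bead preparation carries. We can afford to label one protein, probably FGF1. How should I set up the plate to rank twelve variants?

Best answer: Spend the labeling budget on FGF2. A plate reader counts fluorescence wherever it sits, and FGF1 can adhere strongly to streptavidin-agarose with no receptor present. That adds signal to every well and makes weak variants resemble good ones. FGF2 carries more positive charge, but charge is a poor guide to sticking here.

Reserve wells for an equal volume of bare resin plus ligand. Begin with 5 µg FGF2 per well for an hour at 4°C. Rinse with Tris-buffered saline containing 1 mM EDTA and 0.3% Nonidet P-40, then PBS. Score each variant as its fluorescence minus bare-resin fluorescence, divided by its receptor load.

Before filling the plate, check that wild-type wells are much brighter than the blanks, adjusting resin volume and wash count as needed. This pilot matters because support for the ligand choice is thin, and a dye can change stickiness. Subtracting a blank that makes up most of the signal gives unreliable rankings. Finally, retest any ties at lower concentrations, since this dose may saturate the receptors.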